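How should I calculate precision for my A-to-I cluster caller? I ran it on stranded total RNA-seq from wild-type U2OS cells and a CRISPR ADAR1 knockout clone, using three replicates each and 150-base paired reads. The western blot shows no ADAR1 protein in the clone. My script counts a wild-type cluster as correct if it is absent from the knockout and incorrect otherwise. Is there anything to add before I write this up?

Get an ADAR1/ADAR2 double knockout and judge false calls against that. Even with a perfect ADAR1 deletion, ADAR2 can hold clustered Alu editing at nearly half its usual level, mostly in introns and across most edited transcripts. Your script would count those clusters as mistakes and understate precision.

Define regions from pooled wild-type replicates, merging same-type mismatches within 100 nucleotides and starting with a five-site minimum. Measure E = G/(A+G) at their reference adenosines in all three genotypes, skipping regions with thin coverage. A call is correct if the double knockout lowers E by 85% or more, incorrect if E hardly changes, and ambiguous in between.

Your current clone then gives the ADAR1-dependent share, [E(wild type) − E(single)]/[E(wild type) − E(double)]. Report introns and untranslated regions separately.

Not every lab sees a large residual, so test yours. Call each knockout from scratch and compare A-to-G clusters with C-to-T and G-to-A clusters. An excess that vanishes only in the double knockout is surviving editing.

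Until then, give precision as bounds, counting unexplained persistent calls first as false and then as true.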